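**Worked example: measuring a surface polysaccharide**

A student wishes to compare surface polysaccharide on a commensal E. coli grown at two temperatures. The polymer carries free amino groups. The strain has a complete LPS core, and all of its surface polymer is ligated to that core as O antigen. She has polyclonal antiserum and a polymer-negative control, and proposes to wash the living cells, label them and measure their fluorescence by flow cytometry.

Live staining is appropriate here. Fixation before washing becomes useful when a deep-rough strain displays an amino-bearing polymer only as loose capsule, which probably escapes during handling unless cross-linked. This student's antigen is covalently joined to LPS and therefore stays in the outer membrane through the washes.

She should proceed as proposed, incubating washed cells with titrated antiserum in the cold, washing, and adding fluorescent secondary antibody. After a final wash and acquisition, she subtracts the secondary-only mean, confirms that the control strain is negative, and compares the temperatures across independent cultures.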